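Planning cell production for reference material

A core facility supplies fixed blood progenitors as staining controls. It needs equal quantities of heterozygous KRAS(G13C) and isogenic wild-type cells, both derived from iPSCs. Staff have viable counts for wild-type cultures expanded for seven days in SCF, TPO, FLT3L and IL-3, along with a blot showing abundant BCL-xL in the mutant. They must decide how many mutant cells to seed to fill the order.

Measure mutant expansion in the production medium before scaling up. These mutants survive and cycle better than wild type in SCF plus FLT3L, but can yield fewer cells when IL-3 is included. Abundant BCL-xL describes survivors and cannot forecast the harvest. Because experience across labs is mixed, pilot equal numbers of sorted progenitors of both genotypes in SCF plus FLT3L, with and without IL-3, and in the full cocktail. Divide viable yield by input, repeating across differentiations. The number to seed is the required harvest divided by that genotype's fold expansion in the chosen medium.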